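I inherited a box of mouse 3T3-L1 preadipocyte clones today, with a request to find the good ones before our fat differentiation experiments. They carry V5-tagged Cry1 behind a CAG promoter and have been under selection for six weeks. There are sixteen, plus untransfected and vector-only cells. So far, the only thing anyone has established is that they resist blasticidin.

My first instinct is to shortlist whatever has more CRY1 than untransfected cells. But what has the protein been doing for six weeks? It has been inhibiting CLOCK-BMAL1, and so turning down its own gene and the PER partners that keep it from being degraded. A successful clone could have far more message yet less total protein. I cannot use abundance even for triage.

I'll keep anything with full-length V5 signal, then run Dbp qPCR on all of those, matching confluence and harvest time. I'll calculate 2^(−ΔΔCt) against both controls using Tbp, once I know it is stable. Gapdh is out because CRY can repress glycolysis.

My winners will repeatedly lower Dbp beyond the spread of control replicates, ideally with less native CRY1, less PER1 and PER2, and more BMAL1. Lipid accumulation must not influence me.

The protein drop is poorly documented, so I won't insist on it. If it appears, I'll check Cry1 mRNA, possible epitope masking and other clones. My handover will say "increased CRY1 activity."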